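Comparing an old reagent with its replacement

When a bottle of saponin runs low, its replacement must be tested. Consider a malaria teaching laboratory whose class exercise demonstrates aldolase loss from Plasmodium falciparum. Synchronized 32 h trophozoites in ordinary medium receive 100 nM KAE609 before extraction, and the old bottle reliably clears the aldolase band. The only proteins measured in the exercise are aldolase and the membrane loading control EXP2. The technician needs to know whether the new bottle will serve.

Test both bottles side by side at the established 100 nM dose, each with its own vehicle control, and judge them by aldolase loss.

That criterion is inadequate when aldolase stands in for another protein. Cytosolic proteins differ in how easily they leave permeabilized parasites, so a second enzyme may remain after aldolase has gone and be mistaken for an organellar pool. Localization work therefore compares vehicle, 100 nM and 1 µM, and draws its conclusion from the highest dose. In this exercise, however, aldolase is itself the protein of interest. Its release is observed directly, and the usual dose is appropriate.

1. Check the stage on a smear, then divide one culture into four aliquots of roughly ten million infected cells each.
2. Incubate two with vehicle and two with 100 nM KAE609 for 2 h, keeping them in normal-sodium medium.
3. Without removing the drug, add old saponin to one vehicle and one treated aliquot, and new saponin to the other pair. The final concentration is 0.05%.
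4. Collect the pellets, give them two PBS washes and solubilize them in 2% SDS.
5. Run the same number of parasite equivalents per lane and detect both proteins.
6. For each bottle, divide the treated aldolase/EXP2 ratio by the corresponding vehicle ratio.

Accept the replacement if its vehicle pellet keeps aldolase, its treated pellet loses aldolase as fully as with the old bottle, and EXP2 remains in both. Loss from the vehicle pellet means that extraction no longer depends on the drug. Retention after treatment with only the new bottle points to an unsuitable lot. If both bottles fail, look again for rings in the culture before changing any concentration. A bottle that passes can go into class use without further dose testing.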